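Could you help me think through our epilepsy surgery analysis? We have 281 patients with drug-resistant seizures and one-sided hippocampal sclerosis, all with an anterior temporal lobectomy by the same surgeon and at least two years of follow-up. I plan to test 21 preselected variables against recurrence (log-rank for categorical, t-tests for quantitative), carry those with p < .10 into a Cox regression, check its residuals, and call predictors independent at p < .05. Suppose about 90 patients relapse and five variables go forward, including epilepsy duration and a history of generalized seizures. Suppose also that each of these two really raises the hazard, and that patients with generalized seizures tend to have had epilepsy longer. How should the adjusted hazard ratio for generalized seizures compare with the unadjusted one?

Imagine the adjusted estimate turns out misleading even though the residuals look fine. Residual checks address proportional hazards and functional form, but say little about how variables were chosen, so I would work back to the screening.

A cutoff of p < .10 could admit a passenger. If most of your 21 candidates were unrelated to recurrence, roughly two would pass by chance. To shift the generalized-seizure coefficient much, however, a passenger needs both an appreciable association with recurrence and a substantial correlation with generalized seizures. Most will lack that combination, and 90 events support five variables comfortably. They might tip a borderline p-value, but are unlikely to reverse the effect of adjusting for duration. Screening could also omit a real confounder, particularly as t-tests ignore relapse timing and unequal follow-up. Univariable Cox models would be a better screen, but duration has gone forward in your scenario.

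The other possibility is that hazard ratios can move away from 1 when a strong predictor is added, even without confounding, because the highest-risk patients leave the risk set first. With about a third of patients relapsing and a presumably moderate duration effect, that shift should be small. It would prevail only if duration and generalized seizures were barely related.

I therefore expect the adjusted hazard ratio to be smaller than the unadjusted one, while remaining above 1. The crude estimate credits generalized seizures with some of the risk from longer epilepsy, and adjustment removes that share. As a rough illustration, if the hazard rises 1.3-fold per decade and these patients have had epilepsy four years longer, a crude ratio of 2.0 would fall to about 1.8. Its p-value could rise above .05 despite a real effect, so report both estimates with their confidence intervals.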